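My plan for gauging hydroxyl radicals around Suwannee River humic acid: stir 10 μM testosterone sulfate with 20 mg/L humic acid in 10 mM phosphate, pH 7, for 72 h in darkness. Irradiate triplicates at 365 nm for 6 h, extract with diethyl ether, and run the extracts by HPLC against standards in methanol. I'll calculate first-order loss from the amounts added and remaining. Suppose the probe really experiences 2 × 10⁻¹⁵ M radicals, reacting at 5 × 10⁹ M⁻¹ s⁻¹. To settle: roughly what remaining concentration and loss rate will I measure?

The true loss constant is (5 × 10⁹)(2 × 10⁻¹⁵) = 1 × 10⁻⁵ s⁻¹, or 0.036 h⁻¹. Over 21,600 s, that removes about 19%, leaving 8.1 μM in the tube.

Measuring that value requires the surviving probe to enter the ether. Testosterone sulfate, however, is a sulfate ester with a pKa far below 7, so it is fully anionic in this buffer. Unlike free testosterone, it will stay almost entirely in the water. Standards prepared in methanol bypass extraction and cannot correct for this, and comparing against the amount added counts everything left in the water as degraded.

For illustration, 1% recovery would give an apparent 0.08 μM remaining and a loss constant of about 2 × 10⁻⁴ s⁻¹, over twenty times the true value. An extracted time-zero or dark sample would show almost the same apparent disappearance.

The fix is to inject the aqueous samples directly, or use solid-phase extraction with verified recovery, calibrate with matrix-matched standards, and calculate loss against a measured time-zero sample.

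As planned, expect an apparent remaining concentration near zero, possibly below detection. Any calculable loss constant will be very roughly a few times 10⁻⁴ s⁻¹ and set by extraction recovery, even though the true values are 8.1 μM and 1 × 10⁻⁵ s⁻¹.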